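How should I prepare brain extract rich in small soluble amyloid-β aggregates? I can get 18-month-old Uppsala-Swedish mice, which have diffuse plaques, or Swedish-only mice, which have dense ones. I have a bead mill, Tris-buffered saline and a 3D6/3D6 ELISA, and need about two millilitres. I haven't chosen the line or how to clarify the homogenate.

Best answer: You're going to keep one layer of a mixture, and its contents will reflect how material partitions as much as how much exists. Bacterial surfactant extractions show this: at the wrong pH, product probably sticks between the liquids, so the solvent understates production.

Your pellet is that hidden compartment. A modest spin should remove dense cores but probably leaves diffuse plaque fragments floating, tempting you towards the wrong mouse.

Pick plaque type and force together. Uppsala-Swedish wins at 16,000 g, despite less total Aβ, but loses at 100,000 g. So homogenise Swedish-only brain at 1:5, spin for an hour at 16,000 g and 4 °C, and respin the supernatant at 100,000 g. Judge your yield from a dilution series of that final fraction.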